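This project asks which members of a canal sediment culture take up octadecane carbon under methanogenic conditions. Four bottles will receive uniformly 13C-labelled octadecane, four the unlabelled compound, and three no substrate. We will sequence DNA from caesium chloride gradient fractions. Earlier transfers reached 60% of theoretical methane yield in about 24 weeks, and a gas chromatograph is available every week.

Each treatment will be harvested when its own conversion reaches 60%. We will measure methane weekly and calculate:

Conversion = (moles of methane − moles in substrate-free controls) / (13.75 × moles of octadecane added).

Week 24 will serve only as a forecast for the unlabelled bottles. Fully labelled long-chain alkanes can be degraded a month or two later, far beyond what the small kinetic isotope effect suggests. Stopping both treatments together could therefore compare a barely labelled early community with a well-grown control. We will allow up to 48 weeks for the labelled bottles and keep incubating them if they are still flat when the controls come down.

A final methane reading before extraction will determine which bottles are paired. Taxa will count as candidate degraders when they are enriched in heavy fractions relative to a control of similar conversion. Any bottle that reaches the plateau will be flagged for possible cross-feeding.

The sparse evidence for this delay concerns hexadecane, so we assume no fixed correction for octadecane. If our two curves coincide, we will harvest together.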